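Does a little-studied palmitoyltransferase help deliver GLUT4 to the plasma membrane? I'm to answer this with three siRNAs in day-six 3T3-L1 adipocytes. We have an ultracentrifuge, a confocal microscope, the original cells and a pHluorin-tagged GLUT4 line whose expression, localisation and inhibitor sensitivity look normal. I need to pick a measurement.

Imaging would be quickest, but it means watching a replica under conditions in which nobody has compared it with the original. Resemblance elsewhere can't tell me whether both need the same machinery. If the fluorescent copy shrugs off this knockdown, I could wrongly abandon the enzyme.

GLUT4 reporters that pass those routine checks can nevertheless miss depletion effects on the endogenous protein, and why remains unknown. For one gene, it's simplest to use the original cells. Lacking a surface antibody, I'll blot plasma membrane fractions for GLUT4 after 0, 1 and 100 nM insulin, measure total GLUT4, and support this with glucose uptake.

Before any later imaging screen, I'll compare about ten regulator knockdowns between the lines, with transferrin receptor as an endogenous control, and require roughly one-to-one responses. A negative by imaging will still go back to the original cells for confirmation.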